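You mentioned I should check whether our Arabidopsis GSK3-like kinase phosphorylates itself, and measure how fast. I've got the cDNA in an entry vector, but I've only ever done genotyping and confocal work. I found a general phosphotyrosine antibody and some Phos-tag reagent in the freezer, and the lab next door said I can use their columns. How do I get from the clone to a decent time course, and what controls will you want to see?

Start by making dephosphorylated protein, because bacteria will probably deliver it already phosphorylated.

- Recombine into a GST or His-MBP destination vector and coexpress with lambda phosphatase in BL21(DE3), using 0.2 mM IPTG overnight at 18 °C.
- Ask next door to help with affinity purification and gel filtration.
- Incubate 1 µM kinase at 25 °C in HEPES pH 7.5, 10 mM MgCl2, 1 mM ATP and vanadate. Stop samples in SDS buffer at 0, 2, 5, 15, 30 and 60 minutes.
- Blot for phosphotyrosine, blocking with BSA, and quantify the shifted fraction on Phos-tag gels.

I'd want no-ATP, kinase-dead, activation-loop tyrosine-to-phenylalanine and phosphatase-treated controls, total protein staining, and three repeats. A flat tyrosine signal may mean that site is only modified during folding, so include protein made without phosphatase.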